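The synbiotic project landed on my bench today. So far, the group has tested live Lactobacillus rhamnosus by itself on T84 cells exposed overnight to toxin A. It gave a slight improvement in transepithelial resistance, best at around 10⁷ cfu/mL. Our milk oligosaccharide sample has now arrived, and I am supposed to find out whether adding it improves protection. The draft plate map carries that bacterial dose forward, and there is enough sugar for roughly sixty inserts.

I am tempted to keep that dose, but it was chosen without sugar. The combination's optimum can be about a hundredfold lower, and its synergy can vanish beyond 10⁷ cfu/mL. I could spend the whole sample on a false negative.

So I will start around 10⁵, covering 10³ through 10⁸ in tenfold steps, plus and minus oligosaccharides, with toxin throughout. I must wash off the MRS broth because it protects by itself. Separately, 20% MRS with toxin will be my reference, next to toxin-only and sugar-plus-toxin wells.

For each insert, R is final resistance over starting resistance, and protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin). I want the density where the combination beats the summed individual protections by the most.

Could I save inserts by screening on pH or toxin-free resistance? No, because useful cultures can sink to pH 5, and excessive ones can seem fine until challenged. Since 10⁵ has been established in hardly any systems, I will reserve sugar to confirm my peak and extend the range if necessary.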